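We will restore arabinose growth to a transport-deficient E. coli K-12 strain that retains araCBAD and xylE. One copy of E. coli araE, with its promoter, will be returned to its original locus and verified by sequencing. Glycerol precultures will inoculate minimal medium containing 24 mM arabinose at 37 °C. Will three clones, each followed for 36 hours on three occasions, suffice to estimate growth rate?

Repression by carried-over glucose is the obvious concern, but your glycerol precultures dispose of it.

I also paused over the added transporter, since more uptake machinery can mean worse growth. In XylE-bearing Pseudomonas taiwanensis, even single-copy araE can produce long lags that end when mutants take over, probably because expression is excessive in the foreign host. Results differ between laboratories, and anyone making that transfer should check against araCBAD alone. Such lags would wreck a 36-hour schedule.

That problem, however, requires more transporter than the host tolerates. You are returning the gene to its own species, locus and regulator, recreating an arrangement with which E. coli normally grows on arabinose.

Keep the schedule and replication as proposed. Read density every 15 minutes, fit ln(OD) against time over the exponential phase, and report the mean rate with its variation between runs.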